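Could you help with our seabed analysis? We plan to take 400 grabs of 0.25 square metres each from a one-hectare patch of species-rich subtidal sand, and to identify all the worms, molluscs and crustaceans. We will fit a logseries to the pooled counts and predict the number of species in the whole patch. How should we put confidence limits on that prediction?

Your grabs total 100 square metres, just 1% of the patch. At that fraction, even an exact logseries has a real standard error about three to five times what Fisher's variance gives. Use the area-based variance.

With s species, n animals, a = 100 and A = 10,000, solve s = α ln(1 + n/α). Set ω = aα/n, S = α ln(1 + A/ω), U = S − s, x = a/(a + ω) and X = A/(A + ω). Then Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Coverage is about 95% under the logseries but unproven for patchy seabeds, so report S ± 1.96√Var(S) as conditional on that model.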